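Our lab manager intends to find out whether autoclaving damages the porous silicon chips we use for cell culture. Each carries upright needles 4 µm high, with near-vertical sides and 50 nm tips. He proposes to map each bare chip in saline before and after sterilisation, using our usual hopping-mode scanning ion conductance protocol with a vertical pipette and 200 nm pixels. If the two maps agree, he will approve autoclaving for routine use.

These maps could agree simply because neither contains any needles. Intact, bare needles of this type go missing under the proposed settings, so a perfect chip and a stripped one can both look flat. Needles that appear bent or broken do register, which means that damage might even add features.

Run both measurements with the pipette and its direction of hopping at about 33° to the chip surface. Hop length should exceed needle height divided by sin 33°, an estimated 7.3 µm here. Keep the chip facing the same way each time, because only surfaces facing the pipette appear and each needle shadows around 6 µm behind it. Slope-correct and then rotate both images, as unprocessed needles look like steps. Compare the numbers of standing needles, and take any subtle height change to electron microscopy, since the accuracy of the processed dimensions is unknown.

Use areas that have never been scanned vertically, in case that scanning harms the shafts. Approve autoclaving only if the angled scans show standing needles both before and after treatment, with no appreciable loss.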